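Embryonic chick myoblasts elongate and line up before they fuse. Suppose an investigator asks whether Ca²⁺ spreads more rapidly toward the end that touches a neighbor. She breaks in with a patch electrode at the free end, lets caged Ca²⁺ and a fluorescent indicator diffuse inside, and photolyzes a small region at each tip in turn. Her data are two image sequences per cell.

The electrode always occupies the free end, so cell polarity is confounded with a continuous supply of Ca²⁺-binding cage. That supply probably absorbs approaching signals, slowing spread and mimicking directionality. Avoiding this distortion matters more than controlling concentrations.

Instead, bathe the myoblasts in NP-EGTA AM and Fluo-4 AM, rinse, and flash their tips without patching. Obtain speeds from plots of distance versus half-rise time, pairing responses of comparable size from cells loaded together. Support comes from sparse hair cell work, so compare patched and intact myoblasts to gauge the distortion here.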